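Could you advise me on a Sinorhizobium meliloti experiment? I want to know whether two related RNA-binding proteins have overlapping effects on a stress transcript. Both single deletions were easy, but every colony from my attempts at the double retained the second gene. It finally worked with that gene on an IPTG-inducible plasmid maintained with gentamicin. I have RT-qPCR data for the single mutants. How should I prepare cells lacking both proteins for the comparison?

Most people would wash out the IPTG and harvest later. However, leaky expression could make your double resemble a single mutant, and gentamicin or plasmid burden could alter the transcript. Your difficult construction may merely reflect biased recombination, so try curing first. Precedent is limited, and only testing will tell you whether this pair is dispensable.

Freeze the strain, then passage independent cultures in rich broth without gentamicin or IPTG, diluting 1:1,000 as they grow up. Include plasmid-bearing wild type. Replica plate colonies from each passage and keep the first sensitive ones. Confirm plasmid loss and both deletions by PCR, including primers inside the supplied gene.

Sequence the parent, intermediate, and cured clones, since siblings share mutations from construction. For any extra mutation, express the intact gene in the cured strain and look for impaired growth, which suggests suppression. Also disrupt it alone in the parent and check your transcript.

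Then compare RNA and growth across plasmid-free strains without additives. If only the control loses the plasmid, or cured cells are very sick or suppressor-dependent, use depletion and measure residual protein.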